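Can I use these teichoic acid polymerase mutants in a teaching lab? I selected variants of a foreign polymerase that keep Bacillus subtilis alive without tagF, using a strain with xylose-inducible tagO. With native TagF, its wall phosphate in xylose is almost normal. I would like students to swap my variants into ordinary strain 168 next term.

Wall polymer measured with an efficient enzyme does not reveal how much activity survival requires. Your variants may barely cope with xylose-driven TagO and fail under its native control, however normal that phosphate reading looks.

Before term, give 168 an inducible extra tagF and keep it on while swapping each variant into the normal locus, preserving the expression signals. Compare colony counts and sizes with and without inducer, alongside native and unmutated foreign polymerases. Hand out only variants that also grow and make teichoic acid after you delete the extra copy.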